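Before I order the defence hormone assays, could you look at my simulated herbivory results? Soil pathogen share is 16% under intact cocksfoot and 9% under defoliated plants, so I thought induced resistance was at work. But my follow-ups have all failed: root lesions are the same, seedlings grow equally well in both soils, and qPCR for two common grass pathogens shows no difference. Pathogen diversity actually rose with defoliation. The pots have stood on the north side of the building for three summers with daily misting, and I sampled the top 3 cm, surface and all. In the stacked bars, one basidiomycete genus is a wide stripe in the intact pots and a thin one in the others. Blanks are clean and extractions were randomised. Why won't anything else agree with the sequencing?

I suspect your sequencing is picking up a fungus that lives on moss, so hold off on the hormone assays. Three shaded, misted summers favour moss, and your samples included the surface. Some basidiomycetes, such as Eocronartium, parasitise mosses and can be labelled plant pathogens in guild databases. Defoliation could reduce such a fungus without affecting cocksfoot health, perhaps by exposing and drying that layer, though the mechanism is uncertain. Losing one dominant genus also increases evenness, which could explain the higher diversity.

First, BLAST the main ASVs in that stripe and look up their hosts. Then recalculate pathogen share and diversity without the genus, and report both versions. If the 16% versus 9% gap closes, the effect is that genus's response. If its host is also another plant, you have no clear evidence of changed pathogen pressure on cocksfoot, and your follow-ups were agreeing all along.

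Next, score moss cover and test moss, surface soil, deeper soil and washed roots separately from about five pots per treatment, by targeted PCR or sequencing. A signal concentrated in moss would support this explanation. If it is a grass rust or smut instead, keep it in the guild. Intact leaves may simply be shedding more spores onto the soil, so inspect the foliage. If it is a yeast or litter decomposer, correct its guild label.

For the next run, remove the surface centimetre and sample soil around the roots. Hormone assays become worthwhile if a difference persists among known grass pathogens, or defoliated plants resist a controlled inoculation better.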